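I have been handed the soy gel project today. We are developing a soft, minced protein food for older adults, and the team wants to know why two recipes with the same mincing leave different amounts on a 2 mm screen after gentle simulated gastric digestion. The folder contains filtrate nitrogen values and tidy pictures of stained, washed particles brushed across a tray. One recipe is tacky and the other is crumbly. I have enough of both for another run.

What does the screen actually catch? If the tacky recipe holds together, it catches clumps, and washing and brushing would have erased them from these pictures. Counting more separated particles would still underestimate the size that matters.

So I need extra tubes at every time point just for imaging. I will pour each gently into a broad dish and shoot immediately in its own liquid, then tilt it to see what moves as a unit. With watershed off, each unit gets one diameter, d = 2√(area/π). My main number is the share of area in objects over 2 mm.

Only afterwards will I dilute, disperse and reshoot. If the intact area-weighted median divided by the dispersed one exceeds one beyond replicate scatter, I will suspect clumping. The crumbly recipe gauges chance overlap.

I will also photograph the unrinsed residue from the sieved tubes. If it disperses into pieces under 2 mm, adhesion probably held it back. This approach is unproven for soy, so I will start with a small pilot.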